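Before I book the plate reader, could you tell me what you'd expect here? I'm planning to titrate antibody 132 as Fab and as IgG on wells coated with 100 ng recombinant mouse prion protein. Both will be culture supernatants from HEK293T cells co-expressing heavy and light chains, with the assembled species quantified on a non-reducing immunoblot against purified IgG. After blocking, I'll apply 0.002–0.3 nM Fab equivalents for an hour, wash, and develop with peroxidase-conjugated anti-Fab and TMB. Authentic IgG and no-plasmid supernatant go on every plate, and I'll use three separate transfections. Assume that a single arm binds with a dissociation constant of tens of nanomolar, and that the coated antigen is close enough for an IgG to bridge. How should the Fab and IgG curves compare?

Occupancy sets the expectation. With a dissociation constant of roughly 30 nM, 0.3 nM Fab fills only about 1% of accessible sites, and much of that should dissociate during washing and the secondary incubation. A bridging IgG stays attached because a released arm rebinds before its partner lets go, which can improve apparent affinity a hundredfold or more.

If that comparison proved misleading despite good controls, the likeliest blind spot would be the Fab preparation. Neither authentic IgG nor no-plasmid supernatant shows that the Fab is active or correctly quantified. Light-chain dimers run near Fab on a non-reducing blot and could inflate its estimated concentration. However, that would plausibly cause an error of a few-fold, whereas explaining the expected gap would require nearly all the supposed Fab to be something else. Even pure, fully active Fab should bind poorly at these concentrations.

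Free light chains or other impurities could also compete or add background. Light chains alone rarely bind antigen appreciably, and unbound material is washed away before the anti-Fab arrives. Both supernatants contain similar impurities, and agreement between expressed and authentic IgG would argue against meaningful interference.

The IgG should therefore give a clear, dose-dependent signal, tracking authentic IgG and perhaps starting to level off near the top, while the Fab stays at or just above background throughout. That difference reflects avidity, and the supernatants are adequate to show it. This range will not yield a Fab dissociation constant, which would require concentrations reaching hundreds of nanomolar.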